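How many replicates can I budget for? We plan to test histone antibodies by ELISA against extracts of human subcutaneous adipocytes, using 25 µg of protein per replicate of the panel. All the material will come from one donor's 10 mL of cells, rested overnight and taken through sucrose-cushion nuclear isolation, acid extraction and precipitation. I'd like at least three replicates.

Donor variation would normally complicate this, but a single source removes it. Your count depends on how much of a fixed supply survives two successive purifications. Recoveries multiply, so a leaky first stage limits everything after it, even if the second could have done the job alone.

With adipocytes, the nuclear stage can be that leak, though nobody knows why. On the limited evidence available, it leaves a third to a half of the obtainable protein. You might get just one or two replicates and decide, needlessly, that you need more tissue.

Leave out the nuclear isolation and Dounce the drained cells directly in 0.33 M sulfuric acid. Float the oil at 250 × g for 10 minutes and remove it, keeping everything beneath. Extract that for 2 hours at 4°C, clear at 100,000 × g for an hour, and precipitate with 25% trichloroacetic acid. Expect 80–140 µg, roughly two thirds histone. With direct extraction you can budget for three replicates, and add up to two more once you have assayed the protein.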